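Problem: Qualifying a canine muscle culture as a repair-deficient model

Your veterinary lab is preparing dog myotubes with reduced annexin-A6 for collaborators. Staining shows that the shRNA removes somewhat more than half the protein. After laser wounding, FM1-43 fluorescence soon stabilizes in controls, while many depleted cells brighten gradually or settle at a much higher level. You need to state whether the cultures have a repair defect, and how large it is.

Likely cause. Intermediate curves probably arise because each myotube keeps a different amount of annexin and admits dye at a different rate. The movie ends before its fate is evident, and roughly half the cells may defy classification. Dropping them can understate the defect, yet calling them all failures is unjustified.

Remedy. Find out which wounded cells are still there an hour later.

1. Look for normal fusion first. Myoblasts short of annexin may fail to form myotubes, in which case transduce about eight hours after switching to differentiation medium.
2. Assess knockdown by immunofluorescence in the myotubes themselves. Unfused cells distort a western blot.
3. Use gridded glass. Save a picture and grid code for each field, numbering the targets and several bystanders.
4. In 2 mM calcium, wound each target in turn over about one square micrometer. Pick a dose that spares most controls.
5. Capture dye entry at intervals of one to two seconds for a few minutes. Look for a control plateau at roughly 80 seconds, though dog cells may differ.
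6. Calibrate against controls with and without calcium. Label low plateaus repaired, large sustained rises unrepaired, and everything else undetermined.
7. One hour after injury, photograph each field and record every numbered cell as attached or missing. An empty position counts as an outcome.
8. Report missing wounded cells divided by total wounded cells, with the dye categories alongside. Compare against scrambled shRNA, using about 100 cells per condition from five independent experiments.

Checks. This approach has had mixed results between labs, so validate it in your cultures. Confirm that unwounded bystanders remain in both groups, apply a viability dye, and see whether unrepaired traces foretell loss. Repeat with another shRNA or a rescue. Do not rely on attachment if depletion impairs adhesion or dead cells cling to the glass. Cells that reseal slowly and survive will go undetected.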